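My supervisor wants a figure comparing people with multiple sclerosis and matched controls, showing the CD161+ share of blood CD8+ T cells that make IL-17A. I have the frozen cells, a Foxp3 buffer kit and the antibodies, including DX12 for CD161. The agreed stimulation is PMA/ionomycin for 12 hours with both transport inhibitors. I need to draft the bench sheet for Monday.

The treatment that reveals IL-17A also strips CD161 from the surface, most likely by internalization. If I stain it before fixing, both groups' bars could come out too low. Fortunately, DX12 works after our kit, and opening the cells should recover at least some missing signal. The sheet will say to fix, permeabilize, block Fc receptors, and then add DX12 and anti-IL-17A together for 30 minutes at 4°C. I'll label the axis as combined surface and intracellular CD161. Support for this is modest, so matching unstimulated wells will help me judge the remaining loss.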